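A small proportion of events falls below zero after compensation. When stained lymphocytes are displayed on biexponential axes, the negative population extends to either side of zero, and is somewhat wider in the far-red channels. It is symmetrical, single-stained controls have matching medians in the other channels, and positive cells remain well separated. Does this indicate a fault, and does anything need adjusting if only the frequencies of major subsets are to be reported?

No, this is what correctly compensated data look like, and nothing needs adjusting to report major subset frequencies.

Compensation subtracts the estimated spillover from each event. Because every measurement includes photon counting and electronic noise, cells with almost no true signal land slightly above or below zero. Far-red channels often spread more because fewer photons are detected and several dyes, particularly tandems, spill into them. Symmetrical negatives and matching control medians are good evidence that the matrix is right.

For the analysis:

- Keep the biexponential display, setting the width for each channel so that the negatives form one compact population, and use the same settings across samples. This changes only the display.
- Extend negative gates far enough to include all events below zero, since clipping them biases the frequencies.
- Place boundaries in the valley between populations. An unstained control underestimates the spread, so use a fluorescence-minus-one control for any dim or continuous marker.
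- Leave the matrix as calculated. Reducing compensation to lift events above zero introduces error without removing the spread.

It would only be worth revisiting if a population in a future run leaned diagonally, with its median falling further below zero as another marker brightened. That suggests overcompensation, and the fix is to recalculate using fresh single stains that are at least as bright as the samples, with the same tandem lots and fixation.

If you later need to resolve a dim far-red marker, titrate down the antibody contributing most of the spread or move the marker to a cleaner channel. For the present panel, gate as usual and state the parent population for each frequency.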